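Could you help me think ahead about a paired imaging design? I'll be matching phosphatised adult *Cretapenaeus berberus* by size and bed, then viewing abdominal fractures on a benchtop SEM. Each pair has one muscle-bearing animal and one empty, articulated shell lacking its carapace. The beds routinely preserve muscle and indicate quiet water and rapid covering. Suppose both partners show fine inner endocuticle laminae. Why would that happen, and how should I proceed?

Moults of this prawn can retain endocuticle lamination, including those fine inner laminae, so reading it as a sign of death risks turning moults into carcasses. The reason is unsettled. The animals may have resorbed less cuticle before shedding than lobsters did, or slight loss of the innermost laminae may escape notice on fractures.

Neither possibility changes the plan. Sorting by muscle is workable in your beds, though of unproven accuracy. Keep the muscle-bearing partners as carcasses and the empty ones as probable moults, and leave unassigned anything for which lamination is the only evidence.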